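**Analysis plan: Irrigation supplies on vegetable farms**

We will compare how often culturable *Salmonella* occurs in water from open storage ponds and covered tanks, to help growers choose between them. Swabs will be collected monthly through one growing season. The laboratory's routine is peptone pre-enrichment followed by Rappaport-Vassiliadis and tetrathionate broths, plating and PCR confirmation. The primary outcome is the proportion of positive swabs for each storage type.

Scoring from broths alone could make a contaminated supply look clean, because both can miss *Salmonella* that remains culturable in the pre-enrichment. We will therefore also plate every pre-enrichment directly on XLT-4 on transfer day (37°C, read at 24 and 48 hours). Any confirmed isolate defines a positive, while "not detected" requires every route to be negative.

Support for this is limited to creeks, and losses vary seasonally. For each month and storage type, we will report the fraction of positives that both broths missed, then compare supplies with and without them.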